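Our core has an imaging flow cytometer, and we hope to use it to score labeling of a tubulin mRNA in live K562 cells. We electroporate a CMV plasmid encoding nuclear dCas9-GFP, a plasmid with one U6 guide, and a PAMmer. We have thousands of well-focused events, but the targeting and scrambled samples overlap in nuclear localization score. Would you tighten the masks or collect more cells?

Replace your guide plasmid with one carrying six complete cassettes, each with a U6 promoter, your tubulin spacer, a scaffold and a terminator. A lone cassette probably cannot keep up with CMV-driven dCas9. Both samples would then contain mostly empty protein, and no mask or event count can supply the missing labeling. Look for bright nucleoli in your image gallery as a clue.

Next, cut back the protein, preferably with a Tet-On line. Begin around 1 µg/mL doxycycline, 12 hours before electroporation, and settle on a dose that lights the nucleus while leaving the cytoplasm dark without guide.

Put an mCherry marker on the new plasmid, verify its repeats, and deliver it with the PAMmer. About a day later, gate on live red cells and calculate (cytoplasmic mean − background)/(nuclear mean − background). Your scrambled control needs six cassettes too.

Experience with cassette number comes largely from U2OS cells, so run one and three copies alongside to see what K562 needs. Once the distributions separate, use smFISH to check that the label follows tubulin mRNA.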